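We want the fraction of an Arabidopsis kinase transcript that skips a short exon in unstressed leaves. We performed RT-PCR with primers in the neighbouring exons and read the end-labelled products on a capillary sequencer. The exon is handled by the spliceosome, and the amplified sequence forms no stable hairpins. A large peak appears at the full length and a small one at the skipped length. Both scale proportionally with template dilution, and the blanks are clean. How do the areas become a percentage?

Suppose the cDNA contains x skipped molecules and y full-length molecules. Each product carries one dye, so peak area counts molecules regardless of length. Within the linear range, the areas are S = kx and U = ky, provided the two forms amplify with similar efficiency. The shared factor k cancels, giving:

Percent skipped = 100 × S / (S + U).

An extra term would be needed if long template also generated short product. That can happen in PCR across the IRE1 splice site of bZIP60, probably because of its double hairpin. There, even unspliced template yields a small spliced-size peak, and the signal from genomic DNA amplified in parallel must be subtracted before claiming faint splicing.

This kinase amplicon has no stable hairpins, so there is no reason to add that term. The dilutions also show that the large peak is unsaturated, so the denominator is usable. Integrate both peaks, apply the ordinary formula to each biological replicate, and report the mean and spread.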